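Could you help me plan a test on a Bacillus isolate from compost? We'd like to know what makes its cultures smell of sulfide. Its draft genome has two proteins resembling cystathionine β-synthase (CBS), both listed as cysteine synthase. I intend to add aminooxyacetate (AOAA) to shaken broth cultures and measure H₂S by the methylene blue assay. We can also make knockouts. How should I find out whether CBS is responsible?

Most people would add AOAA and look for a drop, taking anything else to mean no CBS or a failed assay. With homology as your only evidence, allow for movement either way. In Shewanella oneidensis MR-1, whose CBS homologs carry the same annotation, 50 μM AOAA raises H₂S in aerobic LB at 30°C, as does deleting cysK. That response isn't established for your Bacillus, so measure it.

Run parallel cultures in your usual broth with and without AOAA, starting at 50 μM. Keep absorbance below saturation and divide by cell density. If a rise repeats, a workable next step is to compare wild type, a cysK deletion and its complemented strain. An increase that complementation reverses shows that the gene limits net release.

Why would an inhibitor raise H₂S? The likely explanation in Shewanella is that it stops CysK consuming sulfide while other enzymes keep making it, though greater production is possible. Your plan is the same either way: believe a reproducible rise, knock out cysK first, and require more than AOAA before blaming CBS.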